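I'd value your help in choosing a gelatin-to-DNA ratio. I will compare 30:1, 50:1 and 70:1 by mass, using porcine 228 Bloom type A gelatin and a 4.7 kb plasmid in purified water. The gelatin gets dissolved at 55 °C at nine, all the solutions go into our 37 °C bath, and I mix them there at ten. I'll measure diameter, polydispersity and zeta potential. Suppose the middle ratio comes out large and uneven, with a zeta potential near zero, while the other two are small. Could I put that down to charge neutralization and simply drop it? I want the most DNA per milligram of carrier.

Yes, that would be the right reading. Preparation temperature is a cause of large, uneven particles when plasmid is added to gelatin that is still at 55 °C, as happens with this gelatin at 100:1 in water. Your solutions will have had an hour in a 37 °C bath before they meet, so none of your samples is mixed hot. The ordinary explanation applies: particles with almost no net charge repel each other too weakly to stay apart.

Here is the comparison, on your own schedule.

1. At nine, dissolve the gelatin at 3 mg/mL in purified water at 55 °C. Dispense 500 µL for each sample.

2. Prepare plasmid in water at 100, 60 and about 43 µg/mL. Mixed with equal volumes of gelatin, these give 30:1, 50:1 and 70:1. Put everything in the bath as you intended.

3. At ten, add 500 µL of the appropriate plasmid dilution to each gelatin tube and vortex for 1 minute at maximum speed.

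4. Read diameter and polydispersity by dynamic light scattering, and then measure zeta potential.

5. Plot size and charge against ratio. Expect small, uniform particles at 30:1 and 70:1, which sit on opposite sides of neutrality, and aggregates at 50:1, where the charges nearly cancel. The 30:1 diameter should be a little below 200 nm.

6. Choose between the two good formulations by DNA content. A milligram of gelatin is paired with about 33 µg of plasmid at 30:1 and about 14 µg at 70:1.

With the pattern you describe, record 50:1 as aggregation near charge neutrality, drop it, and take 30:1 forward.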